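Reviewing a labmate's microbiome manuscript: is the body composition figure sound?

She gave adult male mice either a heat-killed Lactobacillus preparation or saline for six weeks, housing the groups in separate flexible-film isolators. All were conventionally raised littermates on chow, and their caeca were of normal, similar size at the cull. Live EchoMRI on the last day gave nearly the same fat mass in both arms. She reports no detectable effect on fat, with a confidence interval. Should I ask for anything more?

Her reading is reasonable. The time to distrust matching scans is when one arm has a greatly enlarged caecum, as germ-free animals do. Its contents can register unpredictably as fat and hide a leaner group, and blinded weighing of fat pads must then take over as the main outcome.

These mice lived in isolators, but they were conventional, were scanned intact and had comparable, normal caeca. Neither arm had extra gut contents to inflate its result. Keep the figure and the analysis, with the interval showing how large an effect remains plausible.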